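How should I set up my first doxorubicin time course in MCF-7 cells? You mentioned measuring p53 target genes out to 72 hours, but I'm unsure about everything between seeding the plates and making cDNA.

Start with 0.25 µM doxorubicin continuously, harvesting at 0, 6, 24, 48 and 72 hours with time-matched vehicle controls. Seed about 150,000 cells per well in six-well plates, one plate per harvest, and dose the next day. Protect the drug from light, and seed fewer next time if controls become confluent.

At harvest, rinse with PBS, lyse in the well with 350 µL RLT plus mercaptoethanol, and freeze at −80°C. Extract each complete course together with DNase treatment, then reverse transcribe 500 ng per sample, including a no-RT control.

CDKN1A and MDM2 should rise clearly by 24 hours. Check that two reference genes, such as RPLP0 and TBP, stay stable. If many cells detach, drop to 0.1 µM, then run three independent experiments.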